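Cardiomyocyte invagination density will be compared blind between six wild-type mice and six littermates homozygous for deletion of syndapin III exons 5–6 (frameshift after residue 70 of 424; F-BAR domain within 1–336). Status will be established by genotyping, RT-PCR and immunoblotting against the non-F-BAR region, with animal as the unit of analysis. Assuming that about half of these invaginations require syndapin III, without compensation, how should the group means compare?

Let's put ourselves inside a mutant cardiomyocyte. We transcribe the altered gene, but the reading frame breaks after residue 70, and the message is probably degraded. Could a leftover fragment still shape our membrane? An antibody against the non-F-BAR region would miss it, so the blot alone cannot exclude that. However, 70 residues are only about a fifth of the F-BAR region, far too little to build the long, curved dimer that bends membranes. Rescue would require a largely restored domain. An alternatively spliced, in-frame product should appear by RT-PCR and would normally retain the region that the antibody detects. We can reasonably treat this allele as a null.

Now let's follow the cell through collection. It loses its blood supply and may swell or stretch before fixation, and rising membrane tension can flatten caveolar invaginations. To erase the difference, handling would have to remove most of the syndapin-dependent invaginations from wild-type cells while sparing the others. Nothing here suggests such harsh or selective treatment. With prompt, matched preparation, modest proportional losses would lower both means and leave their ratio about the same.

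We therefore expect the homozygous mutants to average about half the wild-type invagination density. The syndapin III-dependent half is lost, the independent half remains, and by assumption nothing compensates. The observed ratio of the two six-animal means should fall around 0.5, allowing for variation between mice.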